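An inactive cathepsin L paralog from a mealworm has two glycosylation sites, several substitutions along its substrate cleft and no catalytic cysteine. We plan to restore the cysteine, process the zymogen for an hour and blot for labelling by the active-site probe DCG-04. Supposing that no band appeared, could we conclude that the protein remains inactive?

A band requires the protein to survive processing and accept a particular ligand. Whenever detection asks for more than the activity itself, some active samples score as blanks. T cells, likewise, can kill tumour cells without measurably multiplying, so a proliferation screen discards useful killers.

Here the altered cleft might reject the probe, and a successful repair would be recorded as a failure. A restored cathepsin B paralog can cleave substrates while escaping labelling, resisting E-64 and quickly digesting itself. For the mealworm protein this is only a suspicion, but it leaves the blank inconclusive.

To settle it, process mutant and unmutated parent identically, sample closely over the first five minutes and onward, and assay each sample immediately with 25 µM Z-Phe-Arg-AMC. Accept reproducible cleavage as rescue, band or no band, provided that the intact, processed parent and a mock activation stay at background.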